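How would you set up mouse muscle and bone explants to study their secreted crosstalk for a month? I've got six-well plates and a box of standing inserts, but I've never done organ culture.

I'd put bone on the well floor and muscle on the insert, and replace the muscle weekly. Bone can last a month, but adult muscle deteriorates within days to a week, so run a one-week pilot first and shorten the interval if needed. Check that your inserts have 0.4 µm pores, since outgrowing cells can cross larger ones. Even then, fibroblasts may get into a standing insert over a few weeks, so use a fresh insert and plate with each new muscle. This doesn't happen in every setup, so stain both faces of the used membranes for nuclei, and if you find stray cells, trace their source (GFP bone works) before calling an effect secreted.

From mice aged four to six weeks, remove the soleus or extensor digitorum longus, handling only the tendons. Pin it at resting length to a small sterile silicone frame to limit shortening. Scrape the femurs and tibias clean, cut off the ends, flush out the marrow and divide the shafts into 3 to 4 mm pieces. Keep everything wet, and rest the tissues separately overnight so you can discard the initial burst of injury factors.

Use one muscle and three or four bone pieces per well, placing the bone where it cannot touch the membrane. Start with alpha-MEM, 2 to 5% FBS, penicillin/streptomycin and 50 µg/mL fresh ascorbate at 37°C in 5% CO2. Add roughly 1.1 to 1.5 mL, enough to cover the bone while leaving only a film over the muscle, which needs the oxygen. Change half daily, and fill the spaces between wells with sterile water to limit evaporation.

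Include muscle alone, bone alone and tissue-free medium, with four to six mice as your replicates. Spin the collected medium, freeze aliquots at -80°C and normalize to tissue weight. IL-6, myostatin, osteocalcin and sclerostin are reasonable first readouts, with LDH alongside to flag leakage from dying tissue. Set up spare wells for weekly histology, because a healthy surface can hide a dead core.

If the same muscle must last all month, use engineered myotube bundles in fibrin. To establish which tissue is signaling to which, transfer filtered 24-hour conditioned medium, diluted 1:1, between separate cultures. Practice the dissection on a spare carcass first, since a nicked muscle dies quickly.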